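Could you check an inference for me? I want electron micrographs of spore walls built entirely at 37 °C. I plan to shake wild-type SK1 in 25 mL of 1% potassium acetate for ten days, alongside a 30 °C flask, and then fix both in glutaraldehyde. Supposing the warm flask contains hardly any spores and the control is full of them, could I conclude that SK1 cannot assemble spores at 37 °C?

Your inference goes from "it didn't happen in this setup" to "it can't happen". That step is least safe at an environmental extreme, because how much stress a process withstands can vary with how the cells are kept. A control in comfortable conditions won't reveal this.

Your 30 °C flask would show only that the strain and medium work at 30 °C. You would be blaming spore assembly for a failure of heat and the liquid protocol combined, and giving up on specimens that you could have had.

In fact, SK1's upper limit shifts with the method. At 37 °C, expect only a few percent sporulation in liquid but around 90% on acetate plates, counting incomplete asci. Why is unknown, and the different pregrowth may contribute, so adopt the plate procedure whole.

Grow three separate colonies overnight in 5 mL YPD at 30 °C. Pellet gently, take each up in 450 µL sterile water, and spread 150 µL on 2% agar containing 1% potassium acetate, 0.1% yeast extract and 0.05% glucose. Keep plates at both temperatures for ten days, then scrape a quarter of each lawn into 1 mL water and confirm that you have asci before fixing.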